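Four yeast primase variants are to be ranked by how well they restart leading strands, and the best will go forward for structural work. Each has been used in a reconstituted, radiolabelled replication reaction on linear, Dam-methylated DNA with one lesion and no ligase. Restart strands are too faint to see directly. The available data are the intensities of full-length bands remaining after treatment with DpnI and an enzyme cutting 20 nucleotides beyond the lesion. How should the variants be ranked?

Repeat the digests with sites staggered from about 20 to 85 nucleotides downstream, then rank by restart-strand signal.

**1. Why could the present ranking mislead?**

Lagging-strand daughters can survive the nearest cut, whereas restart gaps can exceed 85 nucleotides.

**2. How are genuine survivors recognised?**

Run native, then denaturing, electrophoresis. Choose the shortest window that removes Okazaki fragments while retaining stalled and restart strands. Distant cutting proves nothing, because contaminants are duplex there too.

**3. What limits the ranking?**

Shorter gaps are lost, giving lower bounds. The distances rest on qualitative evidence from one system, so compare windows for each variant.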